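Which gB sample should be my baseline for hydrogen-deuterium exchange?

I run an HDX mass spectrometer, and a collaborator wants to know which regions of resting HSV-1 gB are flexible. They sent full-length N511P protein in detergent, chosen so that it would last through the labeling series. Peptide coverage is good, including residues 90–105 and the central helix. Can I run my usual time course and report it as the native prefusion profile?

That sample would give you the profile of primed gB. The construct sets the conformation, whichever instrument reads it. Residue 511 is about where the central helix kinks as the trimer opens. A proline there prevents collapse to postfusion, but the closed state needs that helix straight too. Priming also leaves the tethering helix around 90–105 less ordered, so you could report mutation-induced exchange as native flexibility.

Ask for wild-type residues 31–904, made in human suspension cells with a signal peptide and N-terminal tag, then extracted in DDM/CHS at pH 8. Expect about four trimers in five to be closed, with the remainder primed or postfusion.

You cannot sort individual particles in HDX, so also run proline-free S392C/A527C as a uniformly closed reference. Treat peptides near the cysteines cautiously, since the cross-link deforms the 392 loop. Keep N511P as your primed comparator.

These proportions are not well established across conditions. Have aliquots frozen before and after your longest incubation, and use 3D cryo-EM classification to count sealed, cracked and postfusion trimers.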